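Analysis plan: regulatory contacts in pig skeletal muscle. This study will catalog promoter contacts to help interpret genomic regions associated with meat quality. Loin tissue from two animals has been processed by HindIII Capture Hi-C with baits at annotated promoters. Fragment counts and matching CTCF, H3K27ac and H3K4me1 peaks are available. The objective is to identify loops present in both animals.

After removal of trans and bait-to-bait contacts, ChiCMaxima will be run per animal with windows of 20 and 50 covered fragments. Larger windows yield fewer, better-supported calls but favor short distances.

The central decision is the matching rule. Limited sampling displaces peaks, so demanding identical fragments would make shared loops look animal-specific. We will record how far each call lies from the other animal's nearest call at that promoter, and adjust a provisional 20 kb limit according to the distribution. Calls supported within that limit will enter the catalog. Exact and tolerant matches will both be reported as proportions of each animal's calls.

Exact agreement will not determine library acceptance or software choice. It ranges from less than one in ten with ChiCMaxima to around one in two with GOTHiC, without necessarily tracking quality.

Findings vary across laboratories and may not transfer to pig muscle. We will therefore check enrichment under both rules, dividing the fraction of called other ends overlapping each mark by that fraction among all mappable non-bait fragments. Assigning individual enhancers will require finer mapping.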